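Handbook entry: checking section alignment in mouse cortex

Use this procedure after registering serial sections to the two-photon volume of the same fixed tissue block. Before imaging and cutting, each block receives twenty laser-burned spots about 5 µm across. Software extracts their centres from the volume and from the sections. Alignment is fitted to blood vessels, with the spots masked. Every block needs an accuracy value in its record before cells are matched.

1. Calculate |T(p) − q| for every spot, where T is the fitted mapping, p the section centre and q the volume centre. These independent fiducials measure registration error directly.
2. Use the distances as they stand. Calibration on a simulated stack is needed when someone judges anatomical landmarks by eye, because her error can dominate. Here software locates tiny physical marks, so that source is absent.
3. Record the median and maximum in micrometres, and view the overlay at the worst spot, because a good median can conceal local misalignment.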